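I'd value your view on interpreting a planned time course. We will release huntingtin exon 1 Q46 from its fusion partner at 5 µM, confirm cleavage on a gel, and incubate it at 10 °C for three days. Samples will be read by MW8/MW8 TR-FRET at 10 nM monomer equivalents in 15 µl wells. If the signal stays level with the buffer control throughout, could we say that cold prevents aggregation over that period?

Failed cleavage is the usual suspect when nothing aggregates, but your gel will cover that. The harder problem is that you would be claiming absence from a heavily diluted sample. Such a claim holds only if a full positive, diluted likewise, would have been seen. Proximity assays read without washing can need a great deal of target, probably because only closely paired antibodies count and unbound label contributes background. Counting an aggregate by its subunits may further exaggerate how much there is to bind.

Even if every molecule aggregated, your wells would hold only 10 nM and would probably match buffer. You could report protection by cold while the tube was full of fibrils.

MW8/MW8 TR-FRET starts to register these aggregates at roughly 40 nM and works over about two log units. Aim for 500 nM final: dilute fivefold in albumin and Tween-20 buffer, then add 7.5 µl to 7.5 µl containing 2.5 ng MW8-terbium and 25 ng MW8-d2. The evidence for that limit is thin, so titrate fully aggregated protein on your own reader, and include it as a positive control. A flat trace would then suggest that less than about a tenth had aggregated. To look for smaller amounts, use the same pair in washed electrochemiluminescence, which reaches picomolar levels, with unaggregated controls at matching dilutions.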